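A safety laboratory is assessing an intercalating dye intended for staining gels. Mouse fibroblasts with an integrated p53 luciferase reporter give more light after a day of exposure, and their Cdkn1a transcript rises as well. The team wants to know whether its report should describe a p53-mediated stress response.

Measure the same responses in matched Trp53-knockout fibroblasts. The need follows from how the signals arise.

Write the background-corrected signal per cell as S = B + P + C. Here B is the vehicle baseline, P is induction requiring p53, and C is induction without it, as histone eviction can cause. Subtracting vehicle in wild-type cells gives P + C. Measuring Cdkn1a supplies another such sum, because that gene also sits in chromatin. Both sums can be positive when P is zero.

Knockout removes P, leaving S′ = B′ + C′. If wild-type cells respond but S′ − B′ is zero across closely spaced doses, with readings above background, induction requires p53. A positive difference demonstrates an independent component. Because C′ need not equal C, subtracting genotypes does not give p53's exact share. Because B′ can be far below B, report S/B and S′/B′ alongside the differences.

Validate the comparison with bleomycin, which cuts DNA without evicting histones and should induce only the wild-type reporter. Support comes from a few human lines, with mixed findings elsewhere, so check whether CBL0137 induces both mouse genotypes.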